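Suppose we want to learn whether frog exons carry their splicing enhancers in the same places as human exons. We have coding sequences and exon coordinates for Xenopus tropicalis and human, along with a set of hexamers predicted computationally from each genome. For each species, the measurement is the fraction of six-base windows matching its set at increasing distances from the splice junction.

Matches are built from codons, whose frequencies change with boundary distance. A density profile therefore depends on which codons the list favours. Identical exons can yield opposite profiles under two lists, and dividing by core density preserves that reversal.

It follows that lists need testing first. Regress each amino acid's frequency on distance, then rank-correlate the slopes with its codons' overrepresentation among the hexamers. Boundary preference implies a negative correlation. If one list is positive and unusually C-rich and A-poor, although both species' slopes agree, scan both with a common set that passes.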